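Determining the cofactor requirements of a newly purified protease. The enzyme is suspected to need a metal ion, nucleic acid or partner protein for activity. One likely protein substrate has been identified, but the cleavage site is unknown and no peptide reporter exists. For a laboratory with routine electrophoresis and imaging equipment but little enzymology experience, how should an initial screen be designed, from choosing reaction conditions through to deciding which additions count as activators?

Use SDS-PAGE to follow cleavage of the known substrate, which requires no knowledge of the site. Start with 20 µL reactions containing 5 µM substrate and 0.5 µM protease in 25 mM HEPES pH 7.5 and 100 mM NaCl. Incubate at 30 or 37°C, stop samples in hot SDS buffer at 0, 30 and 120 minutes and overnight, and stain with Coomassie.

Test these additions singly and in combination, since two may be required together:

- Try Mg, Ca and Mn at 2 mM, and Zn and Co at 10 and 100 µM, as excess zinc often inhibits. Include 5 mM EDTA separately to reveal dependence on metal already bound.
- Try single-stranded DNA, double-stranded DNA and RNA at 1, 10 and 100 ng/µL.
- Add candidate partners at one to five times the protease concentration, or try fractionated extract if none is known.

Run each addition without protease and, ideally, with a catalytic mutant to expose contaminating activity. If nothing cuts, vary pH from 6 to 9 and salt from 50 to 300 mM, then reconsider the substrate.

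If the substrate has disordered tails, some cofactors may trigger only a short clip that leaves the band looking intact, even when others give clear fragments. Before ruling them out, label each end separately with dye on a terminal cysteine, remove free dye and retest. Run a Tris-Tricine gel, keeping the front on, and scan for small fluorescent peptides before staining.

Count an addition as an activator if it gives dose-dependent formation of any product, however small, at least twice background in three experiments, measured below about 30% cleavage. Confirm metals by chelation and add-back, and nucleic acids by nuclease pretreatment, with heparin as a control for nonspecific charge effects.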